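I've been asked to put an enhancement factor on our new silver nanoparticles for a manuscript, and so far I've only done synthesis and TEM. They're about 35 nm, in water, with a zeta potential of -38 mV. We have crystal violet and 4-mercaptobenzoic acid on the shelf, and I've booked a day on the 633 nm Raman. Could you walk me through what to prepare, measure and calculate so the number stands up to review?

Use 4-mercaptobenzoic acid, because crystal violet's resonance at 633 nm complicates the number. Report an analytical enhancement factor, which needs no assumed surface coverage.

Incubate colloid with 1 µM probe, diluted from ethanol stock, for an hour. Aggregate with about 20 mM NaCl and measure after a fixed delay, ideally on three batches. Include unaggregated colloid and a probe-free blank, and check that 0.1 and 0.3 µM respond proportionally, going lower if not. Your silver-free reference is 0.1 M probe in 0.25 M NaOH.

Keep the cell, objective and focus identical, starting near 1 mW for 10 seconds. Integrate the baseline-corrected band near 1590 cm⁻¹, normalising for power and time.

Calculate EF = (SERS area/reference area) × (reference concentration/SERS concentration), using final concentrations. Report the mean, standard deviation, wavelength, pH and aggregation conditions.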